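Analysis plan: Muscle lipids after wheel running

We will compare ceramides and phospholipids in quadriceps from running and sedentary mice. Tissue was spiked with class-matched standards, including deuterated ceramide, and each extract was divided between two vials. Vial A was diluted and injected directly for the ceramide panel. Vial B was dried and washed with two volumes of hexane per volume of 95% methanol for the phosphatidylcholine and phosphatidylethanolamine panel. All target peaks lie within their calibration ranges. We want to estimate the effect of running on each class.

Standard internal-standard quantification is appropriate for both panels. Ceramide recovery becomes a concern when ceramides are read from the methanol layer after a hexane wash, where 5% water can cost more than half the signal obtainable with dry methanol. Here they were read from vial A, which never underwent that partition. Vial B supplies only phospholipids that remain in methanol at this water content. We therefore need no solvent change, repeat extraction or partition correction.

1. We will review integrations, retention times and blanks with group labels hidden, so that decisions about peak quality cannot favor either group.
2. We will divide each analyte area by the area of its class standard in the same injection. Ceramides will come from vial A and phospholipids from vial B, as acquired.
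3. We will convert these ratios to amounts using the calibration curves and divide by tissue mass. Because the standards were added before the extract was divided, the ratios already account for the split.
4. We will inspect quality-control injections for drift and imprecision, applying the laboratory's usual acceptance criteria to both panels and recording any exclusions.
5. We will sum the accepted species within each class for each mouse. The animal is the unit of analysis, so any repeat injections will be averaged first.
6. We will compare log-transformed class totals between running and sedentary mice with Welch's t-test, applying the Holm adjustment across the three classes. Effects will be reported as ratios of geometric means with 95% confidence intervals.
7. We will treat individual species as secondary outcomes and control the false discovery rate with the Benjamini-Hochberg procedure.

The report will state which vial supplied each panel. A difference in ceramides that passes these routine checks will be interpreted as a difference between the muscles of the two groups.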